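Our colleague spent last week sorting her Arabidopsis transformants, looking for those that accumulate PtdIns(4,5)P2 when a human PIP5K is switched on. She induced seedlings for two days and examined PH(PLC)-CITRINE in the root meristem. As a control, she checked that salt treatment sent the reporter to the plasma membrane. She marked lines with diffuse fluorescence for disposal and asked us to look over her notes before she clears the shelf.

Scoring membrane recruitment is the customary screen, but it can reject excellent lines, because this reporter may stay diffuse in roots that have made a great deal of PtdIns(4,5)P2. Her salt control does not close the gap. Responding to salt does not prove that the sensor detects lipid made by the kinase.

She should save all the seed and test each line beside the parent, with and without induction. Each condition needs at least three pools of three seedlings, about six days old. After roughly 20 hours with 10 µCi of ³²P-orthophosphate per pool, she should extract the lipids, run thin-layer plates and phosphorimage them. PtdInsP2 and PtdInsP should be expressed relative to all labeled phospholipid. A line is worth keeping when induction consistently lifts both PtdInsP2 and PtdInsP2/PtdInsP more than in the parent, while uninduced levels stay normal.

She should also try shorter inductions, as root defects can emerge within 12 hours. Back at the microscope, release of a red-tagged PH(FAPP1) from the plasma membrane would corroborate PtdIns4P consumption.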